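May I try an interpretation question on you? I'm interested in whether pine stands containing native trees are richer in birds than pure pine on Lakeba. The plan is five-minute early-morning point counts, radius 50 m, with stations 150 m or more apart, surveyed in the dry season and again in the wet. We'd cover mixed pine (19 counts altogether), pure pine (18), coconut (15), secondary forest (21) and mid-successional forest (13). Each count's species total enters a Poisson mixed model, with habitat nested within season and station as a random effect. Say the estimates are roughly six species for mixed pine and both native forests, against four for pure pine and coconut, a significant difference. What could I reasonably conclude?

My first thought is the unequal effort, since 21 counts will usually accumulate more species than 13. But the response here is species per count, and every count covers the same five minutes and 50 m radius. Extra counts make a habitat's mean more precise without raising it. Effort would matter if I compared pooled species lists, and even then the two pine types, at 19 and 18 counts, are almost matched.

I also wonder whether birds are easier to detect in mixed pine. To turn equal richness into six against four, pure pine would have to conceal about a third of the species that would be recorded in mixed stands. Within 50 m in the early morning, when many birds are calling, that seems unlikely. Native trees probably add foliage, which would if anything hide birds and shrink the difference.

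Then I consider where the stands lie. If mixed pine tends to occupy moister ground or border native forest, its setting could supply some of the extra birds. Nothing given shows that it does, and the stands would still be richer. It only limits how confidently I could credit the native trees themselves.

So I would conclude that, on Lakeba, pine stands containing native trees have more bird species per count than pure pine, by about two species or 50%, while pure pine resembles coconut. Since habitat is nested within season, I would report that contrast for each season. Mixed pine has local richness similar to the two native forest types, although that doesn't establish that it holds the same species, the same habitat-wide total or breeding populations of forest specialists. The result is reasonable observational support for retaining native trees in the plantations.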